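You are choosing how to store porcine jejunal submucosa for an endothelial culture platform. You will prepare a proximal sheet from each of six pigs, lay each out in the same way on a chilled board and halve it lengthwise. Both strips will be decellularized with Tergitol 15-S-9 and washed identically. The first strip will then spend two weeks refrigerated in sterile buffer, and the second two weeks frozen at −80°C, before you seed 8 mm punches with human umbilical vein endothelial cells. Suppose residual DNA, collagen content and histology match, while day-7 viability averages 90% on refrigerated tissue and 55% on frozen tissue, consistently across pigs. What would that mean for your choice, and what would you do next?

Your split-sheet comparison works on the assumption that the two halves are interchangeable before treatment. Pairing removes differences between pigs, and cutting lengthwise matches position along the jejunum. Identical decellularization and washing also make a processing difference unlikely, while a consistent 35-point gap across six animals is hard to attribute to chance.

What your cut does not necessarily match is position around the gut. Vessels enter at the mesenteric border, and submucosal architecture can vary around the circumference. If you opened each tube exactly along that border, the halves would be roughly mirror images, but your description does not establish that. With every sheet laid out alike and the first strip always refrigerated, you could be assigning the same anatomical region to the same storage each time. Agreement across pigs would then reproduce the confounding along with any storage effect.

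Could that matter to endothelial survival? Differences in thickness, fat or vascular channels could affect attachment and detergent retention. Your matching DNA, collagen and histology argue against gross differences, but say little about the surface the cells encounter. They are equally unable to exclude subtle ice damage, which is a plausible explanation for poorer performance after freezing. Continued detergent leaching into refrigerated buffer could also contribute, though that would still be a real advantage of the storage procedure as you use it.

Favoring either storage explanation still assumes that position could account for only a small part of the gap. Do you have any measurement that limits it? You never tested both sides under one storage condition, so the 35 points combine two unknown effects. Freezing could be harmful, neutral or even somewhat better and still give these numbers.

You could not work out the likely size of the position effect from anatomy. What testing this tissue experimentally has suggested, on a narrow base of evidence, is that it contains a smooth and a wrinkled region, separable lengthwise, and that endothelial survival can be poorer on the wrinkled one by as much as your whole gap. Why is unknown. The regions are visible by eye, so examining a sheet in your usual layout would show where your cut falls.

Make no storage choice from this result, even provisionally, because it may reflect region alone. Identify both regions in each new sheet, split each at random between refrigeration and freezing, and compare day-7 viability within region, with pigs as the replicates.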